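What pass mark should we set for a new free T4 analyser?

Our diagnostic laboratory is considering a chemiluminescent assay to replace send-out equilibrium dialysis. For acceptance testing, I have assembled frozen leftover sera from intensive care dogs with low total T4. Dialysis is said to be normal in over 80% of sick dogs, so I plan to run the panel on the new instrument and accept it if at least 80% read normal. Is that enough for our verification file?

No, because dialysis itself might fail that test. Your benchmark includes dogs with normal total T4. In sick euthyroid dogs with low total T4, dialysis may read normal in fewer than half or in nearly all. The limited evidence conflicts for reasons still unknown, and measurement conditions can matter greatly.

First, ask your send-out laboratory for its figures in that subgroup, with its present kit and reference interval. Then check them on your panel:

1. Use one admission sample per dog. Confirm euthyroidism from results after recovery, two to four weeks after discharge, since low values during illness cannot settle the diagnosis.
2. Thaw once and test the same aliquot by both methods.
3. Report each method's normal proportion with an exact binomial interval.
4. Report classification agreement alongside Bland-Altman limits, which are the mean difference ± 1.96 standard deviations of the differences. Negligible bias can conceal many conflicting classifications.
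5. Multiply each lower reference limit by the assay's coefficient of variation near it, and call smaller shortfalls borderline.

Do not assume dialysis wins every disagreement. This panel also cannot show how well either method detects true hypothyroidism.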